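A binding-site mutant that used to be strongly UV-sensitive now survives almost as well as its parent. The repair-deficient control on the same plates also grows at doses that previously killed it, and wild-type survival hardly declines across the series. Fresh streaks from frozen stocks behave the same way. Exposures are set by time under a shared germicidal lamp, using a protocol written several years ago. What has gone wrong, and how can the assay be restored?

Your plates are almost certainly getting too little UV, since even the repair-deficient control survives and fresh stocks behave identically. An aged or dirty tube is likeliest, as it can glow normally while its UV-C output falls. Someone may also have changed the tube type or distance.

1. Measure output at agar height with a 254 nm radiometer after a five to ten minute warm-up, protecting your eyes and skin.
2. If it is low, check the tube label and distance, wipe the cold, unplugged tube with ethanol, and replace it if output stays poor.
3. If it is normal, look for shielding. Remove plastic lids, let spots dry, and avoid dense cell suspensions. Recover plates in the dark to prevent photoreactivation.
4. Rewrite the protocol in dose. Seconds equal the desired J/m² divided by W/m², and 100 µW/cm² equals 1 W/m².
5. Run a pilot. For E. coli, try 10 to 100 J/m² for wild type and 1 to 10 for a uvrA or recA control, with unirradiated plates.

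Without a meter, fit a new tube and run a twofold time series until the control's old killing curve returns, or borrow a 254 nm crosslinker. Log the output each session, and repeat experiments done since the control last behaved properly.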